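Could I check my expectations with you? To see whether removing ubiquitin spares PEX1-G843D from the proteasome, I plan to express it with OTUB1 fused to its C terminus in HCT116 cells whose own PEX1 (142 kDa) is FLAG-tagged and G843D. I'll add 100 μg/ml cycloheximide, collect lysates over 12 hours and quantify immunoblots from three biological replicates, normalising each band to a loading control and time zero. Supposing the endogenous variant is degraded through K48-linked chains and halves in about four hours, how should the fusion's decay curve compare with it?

OTUB1 preferentially cleaves K48-linked chains, so tethering it to PEX1-G843D should oppose the signal you suppose drives degradation. The fusion will run at roughly 173 kDa, so a low-percentage gel and an antibody recognising both forms will let you follow them separately.

One alternative is that any folded C-terminal partner would stabilise the protein. To mimic strong protection, though, it would have to mask the degradation signal or correct the folding defect. G843D lies within the D2 ATPase domain, and proteasomes routinely degrade proteins carrying folded tags, so a large passive effect is less likely. OTUB1 also inhibits certain E2 enzymes without needing its catalytic activity. That could contribute appreciably, but it would slow decay too, affecting your explanation rather than the expected direction.

Expect the fusion's curve to be clearly shallower. The endogenous variant should fall to about 50%, 25% and 12.5% at 4, 8 and 12 hours, with the fusion remaining above it, although its exact half-life can't be predicted. To attribute the protection specifically to ubiquitin removal, compare it with a catalytically dead C91S fusion, which retains the bulk and can still inhibit E2s.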